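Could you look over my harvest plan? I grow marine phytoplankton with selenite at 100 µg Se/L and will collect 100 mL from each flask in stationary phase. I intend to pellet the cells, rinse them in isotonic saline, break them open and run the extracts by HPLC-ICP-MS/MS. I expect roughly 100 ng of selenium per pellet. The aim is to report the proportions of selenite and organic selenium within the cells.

Your rinse contains nothing that competes well with surface-bound selenite, which would be counted as intracellular. Wash three times by centrifugation in ice-cold 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5. This removes more selenite than saline does and largely spares organic selenium.

Few species have been checked, so compare one, two and three washes, with and without phosphate, on a split culture. Judge by the extracts, since bound selenite may never appear in a rinse. Per cell, selenite should plateau while organic peaks hold.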